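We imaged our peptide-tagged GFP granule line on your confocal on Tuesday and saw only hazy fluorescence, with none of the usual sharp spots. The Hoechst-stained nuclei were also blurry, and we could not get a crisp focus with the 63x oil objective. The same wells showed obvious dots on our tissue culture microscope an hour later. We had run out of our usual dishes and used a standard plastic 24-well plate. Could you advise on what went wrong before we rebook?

The plastic plate is almost certainly the cause. Its base is roughly 1 mm thick, whereas the 63x oil objective is designed for 0.17 mm glass and cannot focus properly through that much plastic. The blurry nuclei point to the optics, and the dots you saw afterwards show that the granules were fine. Your tissue culture microscope has long working distance objectives suited to plastic.

For the next session, please seed into your usual dishes or any with a #1.5 glass or imaging polymer bottom (check that the polymer tolerates our oil). If those haven't arrived, grow the cells on #1.5 coverslips in your 24-well plate, fix in 4% formaldehyde for 10 to 15 minutes, and mount them cell side down on slides. Check that the dots survive, as fixation can alter some granules.

If you need to image the existing plate, a 10x or long working distance 20x dry objective should show the larger granules, though it will miss small ones.

When you come back, focus on the Hoechst first. If the nuclei are still blurry through the correct bottom, ask us to check the lens and oil before you continue. Please also mention if the objective pressed against the plate on Tuesday, so we can inspect it.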